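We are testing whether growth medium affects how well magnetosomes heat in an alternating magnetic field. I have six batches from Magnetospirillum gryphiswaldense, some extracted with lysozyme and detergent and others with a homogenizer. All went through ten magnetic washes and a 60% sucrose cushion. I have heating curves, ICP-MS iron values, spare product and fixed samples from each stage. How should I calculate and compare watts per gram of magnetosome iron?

Establish what the iron represents before dividing by it. Unopened cells are magnetic and can pass through your entire purification. They contain unreleased crystals, and roughly 55–75% of their iron may not be magnetite at all. A poorly lysed batch can therefore seem both more plentiful and worse at heating, which you might blame on its medium.

1. Determine lysis for all six batches, as this matters most. Apply a permeant DNA stain to the samples taken before and after disruption, and count by microscopy or flow cytometry. After allowing for dilution, the later count divided by the earlier one is u.

2. Bound the error. Measured iron exceeds free magnetosome iron by the factor 1 + k × u / [f × (1 − u)]. Let k, the relative recovery of whole cells, span 0–1. Let f, magnetite's fraction of cell iron, span 0.25–0.45, noting that your media may change it. At k = 1, expect about 25–45% excess with 90% lysis, but only 2–4% with 99%.

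3. Scan many low-magnification electron microscopy fields of every product for bacteria.

4. Test for carryover directly, because the calculated factors are not validated corrections. Disrupt one aliquot thoroughly and rewash it beside a control that is only rewashed. Greater iron loss together with vanishing cells supports carryover. Nano-flow cytometry offers another comparison, although it suits single membrane-wrapped particles, scores a chain as one and misses large aggregates.

5. If cells remain, disrupt mechanically and repurify. About 20 minutes of cold, pulsed probe sonication favors complete release, while homogenization at 10 kpsi favors chain preservation and scale. Chains affect heating, so I would homogenize all six alike and check again for cells.

6. Repeat both the iron and heating measurements on the cell-free material. Divide the blank-corrected heating power by the iron mass in each sample, and then compare your media.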